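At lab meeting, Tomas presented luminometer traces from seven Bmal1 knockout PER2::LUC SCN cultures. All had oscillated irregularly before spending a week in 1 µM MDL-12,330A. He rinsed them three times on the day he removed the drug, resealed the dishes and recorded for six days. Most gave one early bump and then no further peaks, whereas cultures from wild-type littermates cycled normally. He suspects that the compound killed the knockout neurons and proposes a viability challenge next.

These traces do not yet point to cell death. Knockout cultures exposed to this inhibitor for days typically need a second medium change before they oscillate again, even when littermate controls rebound right away. Whether same-day rinses can substitute for that later change is untested, and the early bump does not count as recovery.

Tomas should now lift each membrane into a clean dish with 1.2 mL of prewarmed, inhibitor-free medium and 0.1 mM luciferin. He should seal the dishes and collect a week or more of data at 36 °C, giving his controls the same transfer. After removing drift, he should look for a run of peaks at intervals comparable to each culture's original ones, however uneven those were, and state what proportion recovered at each stage. A viability challenge makes sense only after that.

The expectation rests on sparse observations, and nobody knows whether the extra change clears leftover drug or supplies a stimulus. His own traces will show whether it holds for these cultures.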